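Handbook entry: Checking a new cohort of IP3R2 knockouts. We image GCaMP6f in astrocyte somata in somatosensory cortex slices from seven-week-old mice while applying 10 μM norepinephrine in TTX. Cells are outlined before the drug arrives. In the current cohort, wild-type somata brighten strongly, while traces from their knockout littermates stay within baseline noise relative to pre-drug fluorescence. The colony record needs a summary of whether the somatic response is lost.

1. Count responders as usual, using four standard deviations above the baseline mean to exclude noise.
2. Note the region, because counts can mislead in the ventral tegmental area. There, knockout somata may keep a smaller, sustained response, and labs disagree about whether even wild types respond, so both need checking locally. These slices are cortical, where the deletion largely silences somata.
3. File example traces, since strong wild-type signals beside flat knockout signals show that counting captures the difference.
4. Report each mouse's responding percentage, and record the somatic response as lost.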